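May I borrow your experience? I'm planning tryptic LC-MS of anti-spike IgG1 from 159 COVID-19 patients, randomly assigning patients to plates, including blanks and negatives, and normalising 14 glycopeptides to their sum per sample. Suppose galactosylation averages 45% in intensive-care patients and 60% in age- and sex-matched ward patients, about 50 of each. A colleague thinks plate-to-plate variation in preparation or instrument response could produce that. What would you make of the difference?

The detail I notice first is that you're randomising patients to plates. For plate variation to create a group difference, intensive-care samples would have to cluster on plates that read low, and randomisation should give each plate a similar mix. Normalising to the sum also cancels overall changes in recovery or signal, since these glycopeptides share a peptide backbone and are measured together.

Could a plate still favour some glycoforms? Yes, perhaps by a few percentage points, so let me try something generous. Suppose one of two plates reads five points low, and bad luck puts 60% of your intensive-care patients on it against 40% of your ward patients. That creates a one-point gap, and you have fifteen. As for sampling noise, assuming a between-patient standard deviation of roughly ten points, 50 per group gives a standard error on the difference of about two.

I'd take the difference as real. Anti-spike IgG1 is substantially less galactosylated in your intensive-care patients than in ward patients of the same age and sex, and I'd report it as an association with severity.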